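Anyone working on flies would assume that two "GABA neuron" drivers giving the same growth defect implicate GABA neurons. But I read that these genetic tools label different, only partly GABA-positive populations, and one includes insulin-producing cells. Matching effects needn't come from matching cells.

My other reading concerns mouse brown fat in the cold. The macrophage stain F4/80 takes in dendritic cells as well, and these probably account for most of the apparent macrophage proliferation. Both times, a mixed group gets named after one member.

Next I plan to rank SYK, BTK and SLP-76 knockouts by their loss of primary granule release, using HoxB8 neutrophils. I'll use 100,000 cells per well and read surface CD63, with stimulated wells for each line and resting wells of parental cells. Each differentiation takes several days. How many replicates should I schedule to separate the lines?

I too am naming a signal after one contributor, and repetition won't remove the others. CD63 is my driver or F4/80, and its other vesicles are my stray populations. Probably through them, about half the signal can persist when myeloperoxidase (MPO) release is gone. That rests on little evidence, but it depends on the pathway, so I could get a precise, wrong order. These knockouts also have less resting CD63, which my layout would call inhibition.

Extra gating won't rescue me as it would in fat, because my sources share a cell. I need supernatant MPO, and unstimulated wells for every line. MPO may rise only twofold, so I'll pilot the ELISA at 1:30 to 1:50 and set replication from its variability. I'll schedule at least three differentiations and rank on each line's MPO rise relative to the parental rise.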